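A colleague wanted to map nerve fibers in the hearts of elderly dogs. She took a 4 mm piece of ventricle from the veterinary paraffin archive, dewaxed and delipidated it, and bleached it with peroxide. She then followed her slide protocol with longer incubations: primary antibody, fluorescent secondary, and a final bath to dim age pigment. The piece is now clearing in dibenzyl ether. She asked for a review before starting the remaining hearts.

The final bath needs to move. If it is the customary copper sulfate, it belongs before the first antibody. Slides tolerate copper after staining with modest loss, but in cleared blocks it suppresses labeling along with pigment, so this heart could look poorly innervated. Washing cannot be relied on to rescue it.

For the remaining hearts, she should follow bleaching with two one-hour PBS washes, then shake the pieces gently in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness at room temperature. After two more one-hour washes and one overnight, she can permeabilize, block, and label. The pigment stays dim through weeks of processing, so no final bath is needed.

Support for this order is qualitative and comes from human tissue, and results vary between laboratories. She should first process matched canine pieces with and without pretreatment, including no-primary controls. At fixed imaging settings, she should confirm that background falls while background-subtracted fiber signal holds, at both surface and center.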